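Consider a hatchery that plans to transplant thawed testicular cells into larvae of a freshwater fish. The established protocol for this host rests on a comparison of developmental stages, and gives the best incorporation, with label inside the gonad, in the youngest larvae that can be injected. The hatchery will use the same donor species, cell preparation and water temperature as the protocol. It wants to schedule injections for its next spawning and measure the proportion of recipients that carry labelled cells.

The hatchery should inject its youngest injectable larvae. Choosing that age merely for being the earliest can be costly in some hosts. Senegalese sole, for instance, incorporate thawed cells more than twice as often at the onset of metamorphosis as on day 6 after hatching. The best time differs between species, however, and a host's own established window takes precedence even when it is earlier. Here the window is known for the very cells and conditions that will be used, so no further comparison is needed.

The work proceeds in the ordinary way. Staff predict the injection date from hatching and water temperature, and thaw, dissociate and label the cells on that day. They anaesthetise the larvae, deliver the protocol's volume and record how many are injected. Uninjected siblings are reared alongside to show normal survival and background fluorescence.

At the prescribed scoring time, the number of labelled fish is divided by the number injected, and survival is reported separately. The size of the batch follows from this host's own expected rate. The session should be booked for the first day on which the larvae can take the needle.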